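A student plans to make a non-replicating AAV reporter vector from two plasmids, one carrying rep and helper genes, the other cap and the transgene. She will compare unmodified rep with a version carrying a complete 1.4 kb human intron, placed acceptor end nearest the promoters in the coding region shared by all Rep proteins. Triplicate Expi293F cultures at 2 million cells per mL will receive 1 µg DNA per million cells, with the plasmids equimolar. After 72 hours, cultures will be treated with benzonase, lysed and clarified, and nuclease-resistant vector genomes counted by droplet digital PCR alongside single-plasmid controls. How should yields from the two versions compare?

An intron is directional. The spliceosome needs a donor site at its upstream end in the transcript, followed by a branch point, a polypyrimidine tract and an acceptor at its downstream end. A complete intron inserted that way can be removed exactly, restoring the coding sequence.

Here the acceptor end is nearest the promoters, so the intron is backwards. The rep transcripts will contain its reverse complement, which lacks the proper splice signals. The retained 1.4 kb will almost certainly introduce a premature stop codon, and any cryptic splicing is very unlikely to restore the original message. Because the insertion lies in the shared coding region, it disrupts Rep78 and Rep68, which replicate the vector genome, as well as Rep52 and Rep40, which package it. Capsids may still assemble, but they will be essentially empty of vector genomes.

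The unmodified rep should therefore give a normal yield, while the intron version should give almost none, probably orders of magnitude less and close to the control containing only the cap and transgene plasmid. Any small signal will mostly be input plasmid that escaped benzonase. Equimolar transfection and a 72-hour incubation cannot compensate for missing Rep function.

To test how a spliceable intron affects production, she should rebuild the construct with the donor end nearest the promoters and confirm splicing by RT-PCR or full-length Rep by immunoblot.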